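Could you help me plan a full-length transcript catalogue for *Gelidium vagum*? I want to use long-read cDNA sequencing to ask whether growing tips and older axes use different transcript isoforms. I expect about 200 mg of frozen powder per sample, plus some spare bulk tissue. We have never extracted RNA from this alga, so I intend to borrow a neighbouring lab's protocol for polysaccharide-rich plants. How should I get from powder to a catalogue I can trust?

A rushed catalogue could list broken RNA molecules as short isoforms and miss rare transcripts for lack of input. If the borrowed protocol is CTAB with lithium chloride, it raises both risks. In *G. vagum*, that method sacrifices about three quarters or more of the yield available from phenol-free guanidine lysis and a silica column, and its RNA is less intact. The PowerPlant kit also yields poorly, and QIAzol gives poorer integrity.

Use the standard RNeasy Plant Mini kit, or prepare the RNA as follows.

1. Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Centrifuge for five minutes at 15,000 × g.
3. Combine the supernatant with an equal volume of absolute ethanol and load a silica RNA column.
4. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
5. Spin the column dry and elute in 20 µL of water.
6. Treat with DNase as a precaution, whether you used the kit or the recipe.

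Run your spare tissue first, since site and season might matter. Aim for over 1 µg of clean RNA and a 28S/18S ratio of at least 1.0, and meet any stricter requirements from your sequencing facility.

Why the column does better has not been established. Perhaps this alga has fewer column-fouling phenolics and polysaccharides than brown seaweeds, leaving quick RNase inactivation and the absence of a precipitation step to decide the outcome. It is also possible that agar swells in CTAB buffer and holds RNA back. A good extraction will not distinguish these ideas, and you would follow the same steps under either.

Once the spare tissue passes, extract tips and axes by guanidine and column, and call isoforms only from samples of similarly good integrity.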